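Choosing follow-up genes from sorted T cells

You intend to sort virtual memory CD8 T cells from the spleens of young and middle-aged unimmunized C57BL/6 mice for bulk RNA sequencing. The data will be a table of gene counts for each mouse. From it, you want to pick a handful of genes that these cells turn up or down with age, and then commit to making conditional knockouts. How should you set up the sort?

The usual sort collects all CD44hi CD122hi CD49dlo CD8 cells, but these include a Helios-enriched Ly49+ population that ages differently, so a changing mixture can pass for gene regulation. Because labs report differing results, first stain a few mice of each age with anti-Ly49 clone 14B11, and compare cell numbers with and without the positive cells. If those cells are scarce and barely affect the comparison, sort as planned. If they are sizable or materially alter it, sort them separately at both ages, report counts for both fractions and the total, and choose genes from comparisons within each fraction.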